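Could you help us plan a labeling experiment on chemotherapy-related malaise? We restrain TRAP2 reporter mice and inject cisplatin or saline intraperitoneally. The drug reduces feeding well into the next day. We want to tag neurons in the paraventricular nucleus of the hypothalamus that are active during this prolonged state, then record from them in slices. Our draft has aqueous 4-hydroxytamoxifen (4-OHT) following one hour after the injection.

Establish the delay before making any recordings. Restraint and injection activate this nucleus, and the CreER they induce can still be present when early 4-OHT takes effect. You could end up patching handling-responsive neurons with no way to recognize them. Because the malaise lasts, you may be able to wait that response out.

1. Habituate the mice to handling for five days.
2. Pilot cisplatin and saline with 4-OHT at two and five hours. Add a baseline group receiving only 4-OHT, and match the time of day of dosing across groups.
3. Measure labeled-cell density at matched levels, treating each mouse as one replicate.
4. Adopt the delay where saline is close to baseline and cisplatin remains clearly higher, even if an earlier dose gives you more cells to patch.

I would expect the later dose to be cleaner, but five hours is borrowed from limited evidence on formalin in the amygdala. Your drug and nucleus may need longer, so extend the pilot if neither delay separates the groups. Late dosing may miss neurons that respond only at onset.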